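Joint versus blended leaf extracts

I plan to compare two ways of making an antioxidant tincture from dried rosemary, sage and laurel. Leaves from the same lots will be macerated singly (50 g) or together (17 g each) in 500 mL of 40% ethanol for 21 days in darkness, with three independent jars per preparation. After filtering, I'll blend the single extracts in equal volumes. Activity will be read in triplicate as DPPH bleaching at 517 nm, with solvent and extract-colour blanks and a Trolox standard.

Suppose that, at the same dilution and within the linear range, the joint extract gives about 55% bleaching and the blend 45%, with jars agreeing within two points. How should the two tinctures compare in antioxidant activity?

The ratio of 55 to 45 is about 1.22, and the gap is well beyond the variation between jars. The first question is whether preparation could create it trivially. Joint jars contain 51 g of leaf against 50 g, which explains roughly one point. Dried leaves retain solvent, filters and glass adsorb some phenolics, and headspace air oxidises carnosic acid even in darkness, but both preparations undergo these losses. Aqueous ethanol dissolves diterpenes only partly, and blending could precipitate a little material, although mixing extracts in the same solvent gives little reason for that. Any change in solubility or oxidation caused by steeping the herbs together is a real property of the method.

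The readout could also mislead. Pigments absorb at 517 nm, but the colour blanks remove that contribution. Water content and acidity alter DPPH kinetics, but equal dilutions of the same herbs in the same solvent should match closely. Trolox is measured separately and never touches the extracts. None of these plausibly supplies ten points.

Finally, DPPH reports electron or hydrogen donation to one artificial radical, and other assays weight compounds differently. That matters most for chemically dissimilar samples. These tinctures draw on the same phenolics from the same leaves, so a changed margin is likelier than a reversal.

The joint tincture should therefore be judged more active, by roughly 20% in DPPH scavenging after allowing for leaf mass, best reported as Trolox equivalents. This does not by itself establish molecular synergy or the same advantage in food or tissue.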